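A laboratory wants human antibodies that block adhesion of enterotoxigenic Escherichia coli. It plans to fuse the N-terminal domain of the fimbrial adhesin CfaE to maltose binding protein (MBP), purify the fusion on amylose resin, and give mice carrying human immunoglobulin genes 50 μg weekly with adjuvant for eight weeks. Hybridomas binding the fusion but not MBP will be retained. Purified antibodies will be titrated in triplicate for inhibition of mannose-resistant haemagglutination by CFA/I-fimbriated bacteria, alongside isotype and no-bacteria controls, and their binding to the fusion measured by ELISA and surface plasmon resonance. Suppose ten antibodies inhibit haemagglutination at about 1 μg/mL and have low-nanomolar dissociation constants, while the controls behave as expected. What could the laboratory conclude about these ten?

The antibodies were raised and selected against an isolated domain fused to MBP, which could expose surfaces that are buried or folded differently in the assembled fimbria. If binding to the fusion were the only evidence, recognition of native CfaE would remain open. However, the haemagglutination assay uses bacteria carrying CfaE at the tips of real CFA/I fimbriae, and an antibody that recognised only an artificial surface would not inhibit it. These ten inhibit at about 1 μg/mL, roughly 7 nM for IgG, which is consistent with specific, tight binding. The counter-screen excludes MBP binders, the isotype control excludes a general effect of immunoglobulin, and the no-bacteria control shows that agglutination depends on the bacteria.

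The laboratory can conclude that all ten bind the N-terminal domain of CfaE with low-nanomolar affinity as measured on the fusion, recognise the native adhesin on bacteria, and block CFA/I-mediated adhesion to red cells in vitro. They are functional anti-adhesin antibodies and good candidates for testing in intestinal cell adhesion and protection experiments.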